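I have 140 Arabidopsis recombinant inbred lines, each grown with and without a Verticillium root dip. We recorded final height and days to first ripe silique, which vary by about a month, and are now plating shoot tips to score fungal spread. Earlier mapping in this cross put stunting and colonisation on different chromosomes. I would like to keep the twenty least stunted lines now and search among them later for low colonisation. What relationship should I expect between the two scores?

Expect your healthiest-looking lines to be somewhat more colonised. Traits with separate loci can still correlate if both follow development time, and yours varies widely. In this system, slow lines can be both more stunted and less colonised, so your shortlist could discard useful resistance. Work out that path before selecting.

1. Take development time, D, from the controls. Infection speeds up slow lines more, which distorts timing in inoculated plants.

2. Calculate relative height, H, as each line's mean inoculated height divided by its mean control height. This allows for inherited dwarfing.

3. Score colonisation, C, as the percentage of tips yielding fungus at each line's first fruit maturity, because shoot invasion begins around flowering. Add quantitative PCR if you need to separate heavily colonised lines.

4. Multiply r(H,D) by r(C,D) to predict the correlation from development alone. If both are near −0.55, height and colonisation should correlate at about +0.3, a loose trend that works against your selection.

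5. Find what remains with the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap lines for an interval. A value near zero means development could explain the association, although it does not prove causation.

6. Repeat in another season with shared reference lines, and analyse each run separately. Stunting ranks can reverse while colonisation ranks hold.

7. Map and select the traits separately, comparing their loci with those for D. Overlap could mean linkage or pleiotropy. If H gives no reproducible loci, map inoculated height without the genetic dwarfs and confirm that those loci are absent in controls.

The evidence for this direction is narrow, so let your own two developmental correlations settle it. Keep all the lines until the plates are read.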